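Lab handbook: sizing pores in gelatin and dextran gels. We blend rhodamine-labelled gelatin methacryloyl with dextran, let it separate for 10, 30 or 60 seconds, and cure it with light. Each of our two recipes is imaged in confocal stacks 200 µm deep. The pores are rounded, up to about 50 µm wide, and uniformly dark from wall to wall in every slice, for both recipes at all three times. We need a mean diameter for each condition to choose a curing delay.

The standard analysis measures the distance from each pore voxel to the nearest matrix voxel, and its weakness is that any bright speck counts as a wall. When coarsening traps matrix droplets in pores, one near the centre can halve the inscribed diameter despite correct segmentation. Our pores are dark throughout, so the standard analysis applies without correction.

1. Correct intensity loss with depth, so that dim matrix is not classed as pore.
2. Segment the two phases and overlay the mask on the images, because misplaced boundaries shift every diameter.
3. Enter the voxel dimensions, since the slice spacing usually differs from the pixel width.
4. Compute 3D local thickness on the pore mask as it stands. The nearest matrix is a true wall, so there is nothing to fill.
5. Report the mean as a volume-weighted diameter, because other definitions give different numbers.
6. Plot diameter against delay for each recipe, processing all stacks alike so that the curves are comparable, and choose the delay closest to your target size.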